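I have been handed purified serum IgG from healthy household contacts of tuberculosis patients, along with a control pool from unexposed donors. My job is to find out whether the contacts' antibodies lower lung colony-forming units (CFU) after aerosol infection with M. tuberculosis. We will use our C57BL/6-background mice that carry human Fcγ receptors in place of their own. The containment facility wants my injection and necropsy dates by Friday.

Ordinarily I would copy our wild-type booking and take lungs at two weeks, but that could hide a useful antibody pool. Even untreated, these humanized mice can have lower lung burdens at that point, and they draw level at about four weeks. Nobody knows why. If my controls have few bacteria, I have little room to show a drop.

If I get only one necropsy slot, I will ask for day 21. I will inject intraperitoneally the day before infection and again on day 10 to maintain exposure. The starting recipe for a monoclonal is 50 μg each time, but only a fraction of my polyclonal material will bind the bacteria, so its dose needs separate thought. The extra week should still finish ahead of the anti-human IgG response, which is expected at four to five weeks.

Day 21 is no proven optimum. Its support comes from one laboratory using the Erdman strain, and our colony may differ. If there are spare cages, I will first put untreated humanized and wild-type mice through one aerosol run and harvest seven or eight of each at two, three and four weeks. I will then take the earliest time when humanized counts approach wild-type counts and comfortably clear the detection limit.

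For 80% power, I need about 16 × (SD/difference)² mice per group, with both values in log10 CFU and the SD taken from humanized animals. Supposing an SD of 0.4 and a target difference of 0.5, that rounds up to eleven. I would order twelve to balance the sexes.

At necropsy I will check that control burdens left room for that difference, and I will compare anti-human titers with a baseline bleed. Lungs stay primary, since spleens may still yield nothing at three weeks. Undetectable counts will go into a Tobit model as left-censored values.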